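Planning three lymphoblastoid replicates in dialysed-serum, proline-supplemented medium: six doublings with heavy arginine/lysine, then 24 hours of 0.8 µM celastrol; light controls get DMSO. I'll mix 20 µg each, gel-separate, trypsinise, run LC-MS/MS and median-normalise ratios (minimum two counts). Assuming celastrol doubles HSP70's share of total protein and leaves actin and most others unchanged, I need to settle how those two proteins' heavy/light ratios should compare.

I'm comparing equal masses of protein, so each heavy/light ratio should report that protein's share in treated cells divided by its share in controls. What else differs between the channels? After mixing, the two forms travel through the same gel slice, digestion and ionisation, so those losses really do cancel. Labelling happens before mixing and needs a closer look.

Six doublings leave at most about 1/64, or 1.6%, of the original light protein, and turnover and the treatment day reduce that further. This residue gets counted as control. At worst, actin would read about 0.984/1.016, or 0.97, and HSP70 about 1.97/1.03, or 1.91. Normalisation brings those to 1.00 and roughly 1.97, so the error is negligible. Dialysed serum limits fresh light amino acids, and added proline suppresses the arginine-to-proline conversion that would otherwise drain signal from heavy proline-containing peptides.

I then wonder whether median normalisation could remove real biology. It would if most proteins moved together, but here most keep their share, so the median is a sound reference and corrects any small mixing error. Even if celastrol slows growth, equal protein loading means I am still comparing shares.

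My last thought is that HSP70 shares peptides with constitutive HSC70, which could pull its ratio towards one if they were pooled. Inducible HSP70 has plenty of distinguishing peptides, though, and both it and actin should comfortably exceed two counts. Ordinary protein grouping with a look at the unique peptides deals with this.

I therefore expect a normalised heavy/light ratio of about 2 for HSP70 and about 1 for actin, or log₂ values near 1 and 0. HSP70's ratio should be about twice actin's, regardless of which protein is more abundant, and the design is sound as planned.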